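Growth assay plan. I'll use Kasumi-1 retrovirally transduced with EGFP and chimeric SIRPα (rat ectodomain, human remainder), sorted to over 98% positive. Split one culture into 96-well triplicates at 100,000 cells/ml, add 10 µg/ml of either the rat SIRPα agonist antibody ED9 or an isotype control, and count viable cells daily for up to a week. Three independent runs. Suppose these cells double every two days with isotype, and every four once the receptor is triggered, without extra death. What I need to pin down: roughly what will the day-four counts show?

The sort leaves up to 2% of cells without the receptor. These should ignore ED9 and keep doubling every two days, so they will gain on the inhibited cells, but four days gives them little time. At most, 2,000 negative cells/ml become 8,000, while 98,000 positive cells/ml become 196,000. The total is 204,000 instead of 200,000, a difference well within counting error.

**Expected day-four counts**

| Treatment | Doublings | Approximate viable cells/ml |
|---|---|---|
| Isotype | 2 | 400,000 |
| ED9 | 1 | 200,000 |

The ED9 wells should therefore hold about half as many viable cells as the controls. With 100 µl per well, that is roughly 20,000 against 40,000 cells. Both densities are comfortable for Kasumi-1, so crowding should not narrow the gap by then. These figures assume that the slower rate sets in promptly after the antibody is added.

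Since there is no extra death, percentage viability should be similar in both groups. The ED9 cultures still double from their starting density, and their lower count reflects slower proliferation.

Average the triplicates within each run, and treat the three runs as the independent replicates. Plotted as log2 count against time, the data should give two approximately straight lines, rising by 0.5 doublings per day with isotype and 0.25 with ED9, and standing twofold apart on day four.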